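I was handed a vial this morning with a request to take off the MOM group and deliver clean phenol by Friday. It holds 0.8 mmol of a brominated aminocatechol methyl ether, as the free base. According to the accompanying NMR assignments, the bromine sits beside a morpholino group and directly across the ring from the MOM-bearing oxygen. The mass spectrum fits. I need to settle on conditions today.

That bromine will be para to hydroxyl and ortho to nitrogen, so my usual HCl could remove it or leave chlorine in its place. With HBr, any rehalogenation should simply put bromine back. I'll drip acetyl bromide, 0.30 mL per mmol, into a 0.1 M solution in dry methanol at −60 °C, wait 30 minutes, then allow about 12 hours at room temperature. When it's finished, I'll evaporate straight to the hydrobromide. There is little precedent, so I'll try a few milligrams first and check by LC-MS that the bromine survives.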